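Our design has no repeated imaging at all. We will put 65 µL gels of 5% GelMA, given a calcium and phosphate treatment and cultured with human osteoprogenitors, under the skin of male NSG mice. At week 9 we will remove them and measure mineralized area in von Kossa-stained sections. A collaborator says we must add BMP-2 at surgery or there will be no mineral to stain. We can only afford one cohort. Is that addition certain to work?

You can rely on it in this system, although no treatment guarantees every implant. Without BMP-2, these gels lose their mineral within weeks and form no bone, and reading them by histology does not change that. With it, mineralized volume grows for about two months and bone with marrow forms. The cause of the loss is unsettled, but BMP-2 works whether the gel runs short of growth factors or its mineral is cleared. Skip the pilot, load each gel at implantation with the starting dose of 22.5 µg BMP-2 in 40 µL fibrin glue, and harvest at week 9.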